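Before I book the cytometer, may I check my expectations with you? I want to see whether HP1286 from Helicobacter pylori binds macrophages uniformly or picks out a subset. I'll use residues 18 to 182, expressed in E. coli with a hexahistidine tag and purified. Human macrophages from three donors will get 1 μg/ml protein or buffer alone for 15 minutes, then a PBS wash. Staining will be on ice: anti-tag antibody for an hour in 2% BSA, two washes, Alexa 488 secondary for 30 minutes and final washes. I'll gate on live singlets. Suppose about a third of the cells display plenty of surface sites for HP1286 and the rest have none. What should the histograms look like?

Let me start with the dose. Your protein is roughly 20 kDa, so 1 μg/ml is about 50 nM, a reasonable concentration for labelling plentiful sites with decent affinity. Keeping the cells on ice during staining will slow dissociation and uptake, and the secondary antibody will amplify the signal.

Could the histidine tag stick to cells by itself, given that buffer alone wouldn't reveal that? Six histidines carry little charge at neutral pH, and they would have to bind at nanomolar concentration and then survive repeated washes and an hour in BSA. That is unlikely. Any weak stickiness should also nudge all the cells along a little, whereas mimicking your result would require it to label one third brightly and spare the others. I don't expect it to change the picture.

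Macrophage autofluorescence and antibody binding to Fc receptors will set the baseline, but the buffer sample gets the same antibodies and shares both. I'd put the positive gate at about its 99th percentile.

So the buffer control should give one low, fairly broad peak. The HP1286 sample should be bimodal, with about two thirds of the live singlets overlying that control and about one third forming a distinctly brighter Alexa 488 peak, or a shoulder if the background is high. The brightness and exact fraction will vary somewhat among your three donors, but each should show that same split.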